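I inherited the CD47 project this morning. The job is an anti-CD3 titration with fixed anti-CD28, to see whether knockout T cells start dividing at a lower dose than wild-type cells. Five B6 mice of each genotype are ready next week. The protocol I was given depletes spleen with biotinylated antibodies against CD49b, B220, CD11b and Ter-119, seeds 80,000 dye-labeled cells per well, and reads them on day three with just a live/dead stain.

Before choosing doses, I need to know what those 80,000 cells are. This cocktail catches NK cells by CD49b, CD11b and B220, and immature ones can lack all three. CD47-deficient spleens are richer in those cells, so my knockout wells could start with fewer T cells. The NK cells will also divide in these cultures, more readily in the knockout. With only a live/dead stain, I could mistake that for a lower T-cell threshold.

So the essential change is to stain CD3, CD4, CD8 and NK1.1 in both genotypes, on day zero and day three.

I'll sample all ten preparations before adding dye and keep whole spleen for setting the NK gate. Fc block goes on first, and the panel gets a viability stain, plus CD122 if a channel is free. DX5 would miss the very cells I'm after.

From all live singlets, I'll record CD3 purity and the CD4 and CD8 subsets. Next I'll gate cells negative for all three, then the NK1.1+ cells among them, and compare genotypes with live singlets as the denominator. A sizable NK1.1-negative remainder would need identifying, as it might be precursors or another lineage.

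Each well gets 80,000 divided by that preparation's CD3+ fraction. That only fixes T-cell input. If NK content differs, I can sort CD4+ and CD8+ cells or add anti-NK1.1 to the cocktail, doing the same for both groups and checking purity afterward. The antibody would cost me NKT cells and spare NK1.1-negative precursors.

At harvest I'll restain and build the curves from NK1.1-negative CD4+ and CD8+ cells, since CD3 will have dropped. The ungated divided fraction should equal (1 − f) × T + f × C, where f is the contaminant share at harvest and T and C are the divided fractions of T cells and contaminants.

The evidence here is thin and the fixes are unproven, so I'll plot both versions. I'll believe a shifted curve once it survives further purification.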